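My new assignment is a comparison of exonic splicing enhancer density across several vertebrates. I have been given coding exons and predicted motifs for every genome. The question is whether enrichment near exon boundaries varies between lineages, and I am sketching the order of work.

Pairing every genome with its own motifs is tempting, but then a faulty prediction would look like evolution. Before scanning, I'll flag lists that depart from the A-rich, C-poor character of many confirmed enhancers. I'll also fit amino acid frequency against boundary distance and rank-correlate the slopes with codon overrepresentation in each list. A positive value means the motifs favour what boundaries avoid. If an oddly composed list does that while the slopes agree across species, everyone gets scanned with one common set that passes this test.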